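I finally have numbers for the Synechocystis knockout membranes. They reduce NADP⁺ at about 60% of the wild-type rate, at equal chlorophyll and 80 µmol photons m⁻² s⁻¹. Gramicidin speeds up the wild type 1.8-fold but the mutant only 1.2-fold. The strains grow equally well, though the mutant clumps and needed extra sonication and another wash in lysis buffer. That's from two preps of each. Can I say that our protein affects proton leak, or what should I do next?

Not yet, because the extra sonication and wash could explain both results. Sonication can make vesicles leaky, and washing can remove phycobilisomes, F1, FNR and plastocyanin or cytochrome c6.

Leak alone also doesn't fit, since it should raise the basal rate. With gramicidin, your mutant reaches only 40% of the wild-type rate, suggesting limited electron transport, which itself reduces stimulation. In your modest light, phycobilisome loss could do this. These antennae contain no chlorophyll, so compare phycocyanin per chlorophyll too.

First, split a wild-type harvest and give half the mutant's treatment. If that reproduces the defect, handling is your likely answer. Then compare at least three identically processed preps per strain, using bead beating to cope with clumps. Assay in saturating light with added ferredoxin, FNR and cytochrome c6.

If the difference survives, measure proton gradient decay after illumination using ACMA, and check that complementation restores it.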